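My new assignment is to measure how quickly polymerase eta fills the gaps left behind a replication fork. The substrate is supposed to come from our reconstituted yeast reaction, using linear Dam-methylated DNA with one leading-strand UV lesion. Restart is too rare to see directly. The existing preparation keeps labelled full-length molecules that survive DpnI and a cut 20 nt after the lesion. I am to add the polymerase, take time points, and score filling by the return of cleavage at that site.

Before fitting any rate, I need to know what the substrate contains. Lagging-strand daughters can survive that nearby cut. They carry no lesion, so any change in their cleavage would be wrongly scored as lesion-gap filling, and any that stayed resistant would look like failed repair. Cutting far downstream cannot expose them, since they are duplex there just as re-primed daughters are.

First, I'll redesign the template with three unique sites for different duplex-specific enzymes, around 20, 50 and 85 nt past the lesion. This is the main improvement, because real gaps can span the whole set while few contaminants escape it. The evidence is qualitative and from a single system, so I'll calibrate it myself.

Second, I'll put the lesion 2 kb from an origin-proximal cut and 4.5 kb from the end. The long tail makes daughters unwound without restart migrate faster than full-length DNA. It also separates my 2 kb stalled strand from the restart strand, which will be 4.5 kb minus the gap.

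Third, I'll replicate with label, omitting ligase, and cut near the origin to even out scattered start sites. I'll electroelute the full-length band from a native gel.

Fourth, aliquots get DpnI with the closest enzyme, the closest two, or all three. Each goes through a native gel and a denaturing second dimension. I'll take the shortest window whose resistant band retains both leading-strand products and lacks Okazaki fragments, which are a few hundred nucleotides long.

Fifth, both products must vanish with an undamaged template and when I leave out an essential origin-firing factor, since labelling can occur without replication.

Only then will I purify the resistant DNA and start the time course, checking stalled-strand extension as well as cleavage. My rate will describe the longer gaps, because those ending before the farthest cut are lost. The yield likewise gives only a lower bound on restart.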